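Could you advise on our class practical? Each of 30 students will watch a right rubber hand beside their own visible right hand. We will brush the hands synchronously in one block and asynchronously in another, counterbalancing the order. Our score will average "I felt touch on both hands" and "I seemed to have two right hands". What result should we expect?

People often worry about practice effects, but your counterbalancing keeps those from favouring either condition.

I did pause over the average, since a component that ignores the manipulation can conceal one that responds. Biochemists see this when an enzyme alters a few protein complexes and the untouched majority hides the change. In your illusion, it arises with a wrong-sided rubber hand: ownership declines while touch on both hands can remain strong, so that comparison needs ownership items alone.

You, though, are keeping a matching hand throughout and changing the timing. Asynchronous brushing weakens the duplicated touch as well as the ownership, and the combined score works for this control. Expect clearly higher scores with synchronous brushing. Average the two items for each student in each block, and compare the blocks with a paired t-test as usual.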